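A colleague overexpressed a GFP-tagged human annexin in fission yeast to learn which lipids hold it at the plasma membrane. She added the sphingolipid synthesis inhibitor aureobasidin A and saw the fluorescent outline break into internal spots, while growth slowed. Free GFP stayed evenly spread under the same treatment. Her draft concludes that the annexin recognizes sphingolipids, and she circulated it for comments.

That conclusion would credit the annexin with something any abundant membrane-targeted protein might do. In budding yeast, disrupted sphingolipid synthesis can send inert, membrane-anchored GFP into spots and make it harmful. Free GFP escapes because it asks almost nothing of membrane trafficking.

She should express GFP ending in a plasma membrane lipidation signal from the annexin's vector and promoter. The last nine residues of budding yeast Ras2 are a starting point, though she must verify surface localization, normal growth and comparable abundance in untreated fission yeast. She should then run it beside the annexin, a binding-impaired annexin and free GFP, with and without a dose that free GFP cells tolerate. Spots and growth need separate scores, with growth expressed as treated divided by untreated for each construct.

If anchored GFP responds like the annexin, the draft should report a general handling defect. Only a response beyond that could be specific. The evidence for this artifact comes from budding yeast, so her control will also show whether it occurs in her species.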